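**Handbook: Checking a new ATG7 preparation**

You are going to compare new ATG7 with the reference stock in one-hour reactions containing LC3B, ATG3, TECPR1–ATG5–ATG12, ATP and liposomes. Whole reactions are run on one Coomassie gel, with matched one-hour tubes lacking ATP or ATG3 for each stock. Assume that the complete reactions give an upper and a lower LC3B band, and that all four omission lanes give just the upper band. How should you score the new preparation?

A hasty score can count unlipidated protein as product, because ATG7 and ATP can make a soluble LC3B form that runs with LC3B-II in TECPR1 reactions. That form would show up without ATG3. Here the no-ATG3 lanes are empty at that position after the full incubation, so the usual whole-reaction score is valid.

1. Use the gel you already have. Its controls match the reactions in time and enzyme stock, so there is no reason to pellet the liposomes or run anything else.
2. Measure the upper and lower bands in each complete reaction, subtracting local gel background. This keeps uneven destaining from being counted as protein.
3. Calculate **% lipidated = 100 × lower band / (upper band + lower band)**. Taking the ratio within a lane allows for small differences in loading.
4. Compare the new preparation with the reference on that gel, since they share the same liposomes, incubation and staining.
5. Record both percentages with the gel image for later users, and accept the preparation if it meets the lab's usual criterion.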